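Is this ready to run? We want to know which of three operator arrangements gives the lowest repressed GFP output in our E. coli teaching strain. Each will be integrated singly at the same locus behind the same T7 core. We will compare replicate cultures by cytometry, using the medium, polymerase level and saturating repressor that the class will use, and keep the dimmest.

Best answer: Differences in plasmid copy number would be the usual worry, but single integration at one locus removes it.

The subtler issue is the off state, since suppressed systems often retain activity. T7 promoters leak even with surplus repressor, by an operator-specific coefficient times polymerase level divided by the core's activation constant. Leaving that term out makes predictions for other cores or polymerase levels unreliable.

Your constructs may well leak, but you aren't assuming zero output or extrapolating. Core and polymerase are fixed at their final settings, so whatever escapes repression is already part of the quantity that you want to rank. Go ahead with the replicate measurements, and keep the arrangement with the lowest fluorescence.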